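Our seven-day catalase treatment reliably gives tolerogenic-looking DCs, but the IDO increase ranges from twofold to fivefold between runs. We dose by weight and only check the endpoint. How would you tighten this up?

I'd start by dosing catalase by activity, since units per milligram vary between lots and fall during storage.

1. Assay your stock by following the loss of about 10 mM peroxide at 240 nm in pH 7 phosphate buffer at 25 °C. Titrate from a quarter to four times your usual dose and choose a value in U/mL on the plateau.

2. Reserve one lot and test it for endotoxin, which can itself induce IDO. Store it as the supplier directs, and add fresh dilutions at fixed feeds.

3. Check residual activity in the medium before each feed, against medium without added catalase. If it falls substantially, replenish more often.

4. Fix the seeding density, serum lot, cytokine lots and harvest time. Keep pyruvate constant too, because it also removes peroxide.

5. Sample on days three, five and seven for IDO1 mRNA and supernatant kynurenine, normalising kynurenine to viable cells. Look at absolute values, as a low, noisy control can turn the same response into twofold or fivefold.

6. Alongside, measure medium peroxide with Amplex UltraRed and intracellular oxidants with CellROX. Prolonged catalase can make DCs brighter, apparently by raising their own oxidant production, so brightness doesn't mean failed scavenging. That rise may drive IDO, though this is uncertain. Check whether each donor's treated/untreated CellROX ratio tracks IDO, and whether the mitochondrial antioxidant MitoQ (start at 20 nM) lowers both.

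Include frozen monocytes from one reference donor in every run. If that donor holds steady while the others vary, the remaining spread is probably biological, which is quite plausible for this range. In that case, analyse log-transformed values paired by donor.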